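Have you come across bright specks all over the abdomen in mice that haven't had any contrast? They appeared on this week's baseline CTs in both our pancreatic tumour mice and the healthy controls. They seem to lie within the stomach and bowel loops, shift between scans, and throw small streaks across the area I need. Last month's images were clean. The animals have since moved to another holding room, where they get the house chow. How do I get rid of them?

The house chow is almost certainly responsible. Grain-based diets often contain particles of limestone, calcium phosphate or bone meal dense enough to cause streaks, which fits moving specks in both groups after a room change.

- Return to the previous diet, or use a purified one such as AIN-93, whose minerals are finely milled. Most specks should clear in 24 to 48 hours, but allow three or four days before important scans.
- Move the mice to clean cages when you switch, and again the next day, because they eat faeces and buried crumbs.
- If specks persist, suspect swallowed bedding or enrichment material and change to plain paper.

The quickest check is to scan a pellet of each diet and a little bedding at your usual settings. Include the replacement food, since alfalfa-free imaging diets are designed for fluorescence and can still be gritty on CT.

If you must scan sooner, a four-hour fast reduces stomach contents but won't clear the bowel. Avoid overnight fasting in pancreatic tumour mice. Higher voltage and extra filtration soften streaks, although they also change your CT numbers.

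Keep both groups on the same diet throughout, as it can affect the microbiome and tumour biology, and repeat any obscured baselines before treatment starts. Label the cages so nobody tops them up with house chow.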